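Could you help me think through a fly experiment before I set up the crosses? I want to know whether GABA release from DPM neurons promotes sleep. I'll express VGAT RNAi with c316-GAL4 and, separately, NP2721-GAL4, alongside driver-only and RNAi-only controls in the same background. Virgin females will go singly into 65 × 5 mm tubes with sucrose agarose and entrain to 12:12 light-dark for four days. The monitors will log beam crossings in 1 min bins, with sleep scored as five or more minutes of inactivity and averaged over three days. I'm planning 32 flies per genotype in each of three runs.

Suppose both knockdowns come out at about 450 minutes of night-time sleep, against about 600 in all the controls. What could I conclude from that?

Beam monitors score sleep from gaps in movement, so it is natural to wonder about hyperactivity. However, a fly that merely walks faster adds crossings mostly to minutes already scored as awake. Losing 150 minutes means moving during long stretches when controls are still, which at night is very likely to be extra wakefulness. Your existing records will also give crossings per waking minute to report alongside sleep.

With two drivers agreeing against matched parental controls, you could conclude that VGAT in their shared cells, most plausibly the DPM neurons, is needed for normal night-time sleep. The 25% loss supports the idea that GABA release from DPM neurons promotes sleep.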